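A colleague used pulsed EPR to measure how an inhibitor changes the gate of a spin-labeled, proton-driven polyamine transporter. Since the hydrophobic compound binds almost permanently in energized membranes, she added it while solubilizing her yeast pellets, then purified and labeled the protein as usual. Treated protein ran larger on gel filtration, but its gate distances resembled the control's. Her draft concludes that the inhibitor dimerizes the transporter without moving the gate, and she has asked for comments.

Both samples may be empty. Even an apparently permanent inhibitor can be missing after drug-free purification, yet bind purified protein with no gradient present. Repeat the measurement after giving the labeled protein 100 µM compound, in molar excess, for two hours on ice.

The larger particle could contain a captured yeast complex, so it demonstrates neither dimers nor bound inhibitor. Run a gel and identify host proteins by mass spectrometry.

Other groups' experience is mixed, so assay bound compound with and without the added dose before concluding anything about the gate.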